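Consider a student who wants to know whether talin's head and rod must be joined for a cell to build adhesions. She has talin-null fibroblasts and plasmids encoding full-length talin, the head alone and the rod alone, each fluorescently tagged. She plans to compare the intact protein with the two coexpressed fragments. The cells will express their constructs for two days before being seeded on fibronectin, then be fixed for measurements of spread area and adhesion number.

A switchable linkage is needed when a protein must first bear load and then let go on command. In that setting, light-released AsLOV2-Zdk2 is preferable to a photocleavable insert, whose fragments may not part promptly under tension. Here the fragments are separate before the cells ever attach, and the question concerns assembly, so nothing has to be released. Ordinary rescue is the right experiment. The student should compare cells at matched expression levels, include null and single-fragment controls, and measure area and adhesion number at the same time after seeding.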